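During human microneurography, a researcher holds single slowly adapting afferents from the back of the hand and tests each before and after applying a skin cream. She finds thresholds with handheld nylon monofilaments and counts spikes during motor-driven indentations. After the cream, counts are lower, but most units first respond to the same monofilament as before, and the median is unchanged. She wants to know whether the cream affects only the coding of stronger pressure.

**1. Does using each unit as its own control establish that threshold was spared?**

No. Pairing removes variation between units, but it cannot reveal forces that were never tested. If consecutive monofilaments deliver 2 and 4 mN, a unit whose threshold climbs from 2.2 to 3.7 mN reads as 4 mN both times. That hidden rise could also account for lost spikes.

**2. What should she measure?**

She needs the force at the first evoked spike as a feedback-controlled probe presses with continuously increasing force. She should pilot a ramp slow enough to avoid immediate firing, then keep the spot, tip and rate constant before and after cream or vehicle. Sustained indentations remain a separate test. Because support for the ramp's greater sensitivity is indirect, retaining monofilaments lets her compare the methods.

**3. What would justify calling the effect purely suprathreshold?**

The confidence interval for the paired change in ramp threshold, relative to vehicle, must exclude a shift she has defined as meaningful. Firing should also remain reduced when plotted against force above each unit's current threshold.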